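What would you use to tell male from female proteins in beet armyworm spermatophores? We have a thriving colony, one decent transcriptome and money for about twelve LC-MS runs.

I'd use spermatophores formed outside the female. Gently separate pairs five minutes into mating, let each male finish his spermatophore in a clean cup, and freeze it promptly. Try a few pairs first to check yield and timing.

Run three pools each of these, natural spermatophores, virgin male tracts and virgin bursae. Proteins in the external ones are probably male, and those found only in natural ones and bursae are probably female. The other samples are essential checks, since brief coupling could leave female traces and external spermatophores may differ in composition.

To resolve proteins that both sexes contribute, spend the runs on heavy nitrogen labeling instead:

1. Rear females from hatching on a diet whose main protein source is 15N-labeled yeast or algae. Try a small batch first, because growth may suffer and unlabeled wheat germ, soy or casein dilutes the label.
2. Spend one run on labeled virgin bursae to check incorporation, ideally above 95%, before committing the rest.
3. Mate labeled females to unlabeled males, freeze them at separation, and pool about five rinsed spermatophores per sample.
4. Run four spermatophore pools, three male tract pools and two more labeled virgin bursa pools, leaving two runs spare.
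5. Search the translated transcriptome for both light and heavy peptides, requiring two unique peptides per protein. Light means male and heavy means female. Confirm that your facility can search 15N data.

Either way, add the published Spodoptera exigua protein predictions to your database, because your transcriptome may miss accessory gland or bursa genes. Allow semi-tryptic peptides, since cleavage can occur even without the female.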